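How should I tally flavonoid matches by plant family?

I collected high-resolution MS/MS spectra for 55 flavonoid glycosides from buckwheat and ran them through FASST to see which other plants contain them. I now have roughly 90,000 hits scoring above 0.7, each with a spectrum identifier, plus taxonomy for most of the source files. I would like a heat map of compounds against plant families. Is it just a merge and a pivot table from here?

Before merging, rescore every hit against its original spectrum. FASST scores simplified spectra, so a different glycoside sharing a strong fragment can look convincing even when its other peaks disagree. Your counts could be several times too high, and browsing mirror plots will not clean 90,000 rows.

Fetch the unfiltered peak lists through a spectrum resolver, leaving out any that are unavailable. Match peaks one-to-one within 0.02 Da, scale both sets of intensities alike, and compute Σ(aᵢbᵢ)/√(Σa² × Σb²). The top sums the products of matched intensities, while the bottom uses every peak in both spectra. Start by requiring a score above 0.7 and three matched ions, and examine borderline or two-ion cases by eye.

I cannot predict the loss for your flavonoids, so tabulate it for each compound. Search your references against established libraries too, to flag those that match isomers or other structures.

Now make your pivot table, stating whether cells count spectra or samples. Filled cells are putative occurrences, and empty ones do not establish that a family lacks the compound.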